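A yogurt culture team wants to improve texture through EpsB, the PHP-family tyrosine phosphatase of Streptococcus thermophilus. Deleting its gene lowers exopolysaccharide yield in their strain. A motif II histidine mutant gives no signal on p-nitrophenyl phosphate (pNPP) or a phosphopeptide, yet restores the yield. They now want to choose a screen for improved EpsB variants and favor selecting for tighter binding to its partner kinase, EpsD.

Neither activity assay used EpsD, and the choice of screen depends on that missing measurement.

**1. Does the rescue justify screening for binding alone?**

It does not. A PHP enzyme lacking a metal-binding histidine can fail on both artificial substrates yet dephosphorylate its kinase about as fully as wild type in an endpoint assay. The team could be discarding the very property that restores yield.

**2. What should they measure first?**

They should test wild type, their mutant, and an alanine substitution of the motif III catalytic arginine on autophosphorylated EpsD. Starting conditions are 5 µg of each protein in 50 µl, pH 8, with 1 mM manganese chloride for two hours at 37°C. After immunoblotting, they divide each phosphotyrosine-to-kinase ratio by the no-enzyme ratio. Only values near one indicate inactivity.

**3. Which result would decide the screen?**

If a folded, normally expressed mutant that is inactive on EpsD restores yield while cellular EpsD stays hyperphosphorylated, binding deserves attention. If it fails, they should screen for catalysis. Evidence for such substrate mismatches is limited, so their own blot must decide.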